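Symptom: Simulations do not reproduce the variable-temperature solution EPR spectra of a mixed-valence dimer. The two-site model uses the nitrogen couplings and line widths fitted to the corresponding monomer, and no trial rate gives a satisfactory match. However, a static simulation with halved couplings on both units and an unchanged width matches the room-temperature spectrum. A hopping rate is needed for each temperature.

Reporting "fast limit, protons negligible" could be wrong on both counts. Hopping narrows unresolved proton structure by up to √2, and finite-rate broadening can mask that narrowing in the static fit.

Remedy: Obtain the hidden couplings by simulating frozen-solution ¹H ENDOR, confirming that monomer and dimer agree. Add the largest isotropic values to each exchanging site. Redetermine the monomer's residual width at each temperature with this model and exchange switched off, which avoids counting protons twice. Then vary only the dimer's rate. The cancellation is inferred rather than proven, so check how much including protons changes your result.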